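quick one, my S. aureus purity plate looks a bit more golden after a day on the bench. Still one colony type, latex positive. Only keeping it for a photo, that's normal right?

Yes, that's normal. The golden pigment, staphyloxanthin, builds up as colonies age and often deepens at room temperature.

Take your photo with the lid off in the cabinet, or through a clear, dry lid, using a dark background and side lighting to show the colour. If it won't be today, seal the plate and refrigerate it agar side up.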